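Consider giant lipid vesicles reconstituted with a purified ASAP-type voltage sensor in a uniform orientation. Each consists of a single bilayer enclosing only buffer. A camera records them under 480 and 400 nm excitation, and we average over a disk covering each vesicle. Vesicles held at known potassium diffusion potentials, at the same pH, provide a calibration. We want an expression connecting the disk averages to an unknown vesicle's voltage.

Divide the background-subtracted disk averages directly. To see why, write each as F = N·f(V) + I, where N is the amount of surface sensor, f its brightness at that wavelength, and I the light from internal sensor. In cells, organelles can make I substantial at 400 nm, mimicking depolarization and requiring a membrane-only region. These vesicles contain only buffer, so I = 0. Hence R = F480/F400 = f480(V)/f400(V), and N cancels. The full disk is valid, and inverting the calibration away from its plateaus gives V.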